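A silicone sheet left in minced tissue comes out slightly heavier, because it absorbs fat. The sheet is there to sample pollutants, but fat carries pollutants of its own, and extracting the sheet credits them all to the silicone. Analysts therefore correct each sheet by its weight gain. In general, a second phase inside a sampler contributes to whatever we measure there.

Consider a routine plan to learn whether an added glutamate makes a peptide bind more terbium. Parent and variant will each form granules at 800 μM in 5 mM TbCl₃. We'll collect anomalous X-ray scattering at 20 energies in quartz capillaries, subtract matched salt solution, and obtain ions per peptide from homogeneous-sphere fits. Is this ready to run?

The fit allows the metal only one home, so any metal lodged elsewhere in the particle gets booked to that home. Read peptide for silicone, and for fat read the salt that probably collects within granules. The blank contains no such accumulation. Binding can come out about tenfold high, and a difference in salt uptake could pass for an effect of the glutamate.

Unlike the fat, this salt can't be estimated by simple reweighing, so amend the analysis first. Model each sphere as peptide–terbium complex, peptide-free TbCl₃ and water, and compare ratios from the complex alone. Keep densities physically plausible, since several divisions may fit equally well. Before claiming a difference, confirm it in washed pellets by ICP-OES for terbium and ultraviolet absorbance for peptide.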